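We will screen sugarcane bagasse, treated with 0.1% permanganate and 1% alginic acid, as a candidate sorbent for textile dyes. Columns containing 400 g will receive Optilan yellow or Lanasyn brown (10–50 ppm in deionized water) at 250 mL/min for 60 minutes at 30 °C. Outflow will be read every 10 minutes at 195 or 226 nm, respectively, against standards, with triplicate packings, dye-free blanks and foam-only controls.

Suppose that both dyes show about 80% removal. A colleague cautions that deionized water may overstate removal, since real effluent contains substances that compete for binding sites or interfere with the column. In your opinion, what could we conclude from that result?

I'll start by following the dye. Each column receives 15 litres carrying 150–750 mg, so 80% removal means roughly 0.3–1.5 mg retained per gram of bagasse. That is a modest, believable loading. Dye could also stick to the foam or tubing, but the foam-only controls would reveal that. Could it be transformed instead? Residual permanganate or manganese oxide might oxidise some, but the treatment is dilute, and aromatic fragments would generally still absorb in the ultraviolet. I doubt that could account for most of the loss.

Next I follow the outflow into the spectrophotometer. At 195 and 226 nm, leached lignin, alginate and salts can absorb too. The dye-free blanks measure that background, however, and any left uncorrected would make removal look worse, so it is unlikely to manufacture an 80% drop.

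Then I consider the deionized water. Surfactants and other organics in effluent could compete for sites, and solids could clog the bed, while salt or acidity might actually improve uptake of these anionic dyes. Those effects could be large in a dyehouse, but they don't alter what happened in this column, and the aim is only to identify a candidate.

Provided the foam-only controls remove little, I would conclude that the treated bagasse removes about 80% of both dyes under these conditions, most likely by sorption, and passes the screen. My colleague's point belongs to the next stage, when I would measure breakthrough capacity and performance in real effluent.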